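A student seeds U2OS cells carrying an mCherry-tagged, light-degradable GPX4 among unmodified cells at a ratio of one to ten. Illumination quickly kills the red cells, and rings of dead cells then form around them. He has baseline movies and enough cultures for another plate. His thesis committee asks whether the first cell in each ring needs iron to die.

**1. Which treatment best answers the committee?**

He should use 100 µM 2,2′-bipyridyl, which readily reaches iron inside cells. It goes in about 30–60 minutes before illumination and stays in, with 0.1% DMSO in comparison wells. The customary choice, deferoxamine, barely crosses membranes. It could abolish the rings while the central cells still die, even if supplied hours early.

**2. How should he score the movies?**

He should locate red cells at the outset, because mCherry is degraded too, and calculate the area under the death curve separately for them and their neighbors. Combining them would let the numerous neighbors hide the red cells' fate. Reduced death of red cells with bipyridyl is evidence that they need iron to die.

**3. What must he check before concluding?**

He needs bipyridyl tolerance in darkness, continued GPX4 degradation during chelation, and a no-degron phototoxicity control. Pretreatment with 3–5 µM ferrostatin-1 should also protect, which matters because bipyridyl binds several metals. Finally, laboratories have had mixed outcomes, so he should include 100 µM deferoxamine to test the contrast in U2OS cells.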